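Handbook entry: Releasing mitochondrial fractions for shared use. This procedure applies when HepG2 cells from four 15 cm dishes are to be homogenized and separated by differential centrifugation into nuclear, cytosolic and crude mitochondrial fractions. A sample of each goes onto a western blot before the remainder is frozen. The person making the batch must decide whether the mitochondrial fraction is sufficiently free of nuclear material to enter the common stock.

1. Choose histone H3 as the nuclear marker, and exclude c-Jun and Jun-D. This choice matters most. Both transcription factors have a real mitochondrial pool in HepG2 cells and appear in mitochondrial fractions with no detectable H3, so scoring them as contaminants fails good batches. H3 suits the job because it is abundant in chromatin and does not package mitochondrial DNA.

2. Load equal protein from the three fractions, up to 21 µg per lane, so that the lanes can be compared. Always include the nuclear fraction, which is the positive control for H3.

3. Separate by 10% SDS-PAGE and transfer to PVDF. Keep the dye front on the gel, because H3 is small and runs close to it.

4. Probe with anti-H3, starting at 1:5,000, and anti-VDAC1, starting at 1:1,000. VDAC1 establishes which fraction holds the mitochondria and should appear only in that lane.

5. Read the nuclear lane first. It must have a strong H3 band, since a blank mitochondrial lane tells you nothing when detection has failed.

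6. Read H3 in the mitochondrial lane, where you should see none. A clear band means chromatin has carried over. The first things to try are another spin or gentler homogenization, followed by a fresh blot.

7. Record a negative result as "no detectable chromatin carryover." Use those words because H3 does not report soluble proteins that leak from nuclei.

8. If a user later challenges a batch because of a Jun band, reprobe the same fractions for H3 and read them as in steps 5 and 6. Jun is expected in these mitochondria and gives no reason to withdraw the stock.

9. Release the batch when the nuclear H3 band is strong and the mitochondrial fraction is VDAC1-positive and H3-negative.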